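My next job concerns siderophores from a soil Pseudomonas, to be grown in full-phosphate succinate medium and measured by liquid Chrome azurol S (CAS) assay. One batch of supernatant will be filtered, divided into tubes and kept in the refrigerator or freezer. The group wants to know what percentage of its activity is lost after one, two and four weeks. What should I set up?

Seeing only succinate makes me pause. When strains are being ranked, one carbon source can make a good producer look feeble, and I would normally grow glucose cultures alongside and take each strain's best titer. But here every tube comes from the same cell-free batch, and each reading will be divided by that batch's starting value. Production ends at filtration. Whether the cells would have made more on glucose has no bearing on the percentage this liquid loses. I just need enough starting activity to follow a decline.

I'll wash the preculture three times in saline and grow it in the planned medium without added iron. Once it is clearly CAS-positive, I'll spin out the cells, filter-sterilize the supernatant and dispense single-use aliquots, so that repeated thawing doesn't enter the comparison. Tubes of sterile medium will sit beside them at both temperatures to serve as blanks.

On harvest day, I'll measure several aliquots to fix the baseline. Because phosphate interferes with CAS, both sample and blank get one part in five with water, and I'll check that the diluted blank gives the same reading as water with reagent. I'll make desferrioxamine B standards in medium at that dilution, add reagent to everything and read at 630 nm when the color stops changing. Then I'll convert (blank − sample)/blank on the straight part of the curve and multiply by five.

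At weeks one, two and four, I'll bring unopened tubes to room temperature and repeat the assay with fresh standards and the same development time. The percentage lost is 100 × (1 − stored titer/starting titer), and I'll report it for this supernatant at each storage temperature.

A second carbon source would add nothing to that answer, so I'm going ahead with succinate alone.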